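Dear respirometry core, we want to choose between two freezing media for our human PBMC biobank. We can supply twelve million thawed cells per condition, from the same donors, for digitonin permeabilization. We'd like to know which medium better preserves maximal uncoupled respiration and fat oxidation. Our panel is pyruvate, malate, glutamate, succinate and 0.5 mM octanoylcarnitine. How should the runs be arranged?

Dear colleagues, your panel serves two measurements, and combining it would leave the reagent for one present during the other. Anything carried along in that way may alter the reading, so that a comparison partly reflects sensitivity to the passenger.

For you, that reagent is octanoylcarnitine, which at your concentration can reduce uncoupled PBMC respiration. Nobody knows why, or whether differently frozen cells would respond equally. Both capacities could read low, and you might favour the wrong medium.

We will split each sample. One half will receive pyruvate, malate, glutamate and succinate, with uncoupler titrated to peak flux and no octanoylcarnitine. That gives electron transfer capacity. The other will stay coupled and receive ADP with 0.1 mM malate, then octanoylcarnitine, then cytochrome c. We will report its rise above the low-malate rate as fat oxidation.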